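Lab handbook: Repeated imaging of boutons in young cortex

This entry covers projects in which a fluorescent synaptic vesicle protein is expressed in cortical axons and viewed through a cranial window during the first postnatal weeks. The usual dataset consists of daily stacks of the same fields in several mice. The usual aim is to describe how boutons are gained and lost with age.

The label marks vesicle clusters in immature axons, and such clusters shift, split and merge within minutes. Plan around that mobility.

1. Do not assign identities across days. Every relocation adds a false loss and a false gain, probably more often in younger animals. Filtering by size fails because large clusters also move.
2. Count the same volume daily with unchanged settings, since rearrangement inside it preserves the count. Reject sessions with bone regrowth or altered punctum intensity, which affect detection.
3. Compute density as count/volume and report its net percentage change. Plot fields individually, because pooling can conceal gains and losses.
4. At every age, record one stack per 30 seconds for up to 30 minutes, so individuals can be followed. Start with 0.1 µm/s as the movement threshold, confirming that it exceeds stationary jitter.
5. Report the fractions of small and large puncta moving within a fixed window. Give splits and merges separately, as 100 × events/(puncta × minutes), because they can cancel.

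The supporting evidence is narrow. Exceptions to step 1 require movies showing negligible movement beyond your matching radius.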